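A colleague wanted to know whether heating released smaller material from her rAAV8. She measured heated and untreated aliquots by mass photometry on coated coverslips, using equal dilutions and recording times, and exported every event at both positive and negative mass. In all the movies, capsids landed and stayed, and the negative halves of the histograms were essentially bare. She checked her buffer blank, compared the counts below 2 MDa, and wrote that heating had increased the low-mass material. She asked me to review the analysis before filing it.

A particle leaving the surface registers as a negative mass, so a signed histogram shows whether capsids are sticking. This matters because rAAV8 that repeatedly binds and unbinds on bare glass brings a broad false signal on both sides of zero. A blank lacks the capsids needed to produce it. Heating can also suppress it by making capsids stick, which spoils the comparison with an untreated aliquot.

Her capsids stayed put in both conditions. The unbinding fraction, unbinding/(binding + unbinding) in mirrored capsid windows, is therefore near zero throughout, and there is no negative low-mass spread. The cause of that background is absent, and her ordinary comparison is appropriate. I would file it with the following steps written out.

First, apply the mass calibration for that session and use the blank to choose a lower cutoff above instrument noise. Confirm that the buffer contributes few events beyond it.

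Second, fix one window from that cutoff to 2 MDa, and use it for every recording. Moving the limits between samples would change the answer.

Third, count the landings in that window and subtract the blank's count for the same recording time and field of view. Her matched dilutions allow the aliquots to be compared directly.

Fourth, compare the heated and untreated values against the scatter between repeat recordings. List the capsid counts alongside them, since a low-mass percentage can rise simply because capsids were lost.

Fifth, report the difference as an increase in detected low-mass material. That is what she wrote, and it claims no more than she measured. If she later wants to identify the material, nuclease will test for free DNA, and sedimentation velocity can support an assignment to fragments.

I told her that the analysis was sound and needed no correction for adhesion.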